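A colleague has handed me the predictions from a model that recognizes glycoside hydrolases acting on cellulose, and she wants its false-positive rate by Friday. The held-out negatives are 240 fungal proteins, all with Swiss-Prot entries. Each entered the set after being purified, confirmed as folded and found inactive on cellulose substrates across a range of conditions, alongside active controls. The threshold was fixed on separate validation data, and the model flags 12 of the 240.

Negative sets usually come about in one of two ways: somebody filters a database for entries without EC numbers or catalytic-activity annotations, or somebody tests proteins at the bench. The first route can admit real enzymes, even among richly annotated entries, because catalysis may be recorded only in a name, a family or a Gene Ontology term. A model that recognizes those enzymes is then charged with errors. With such a set, I would grade the negatives by their other annotations before interpreting the rate.

These 240 came by the second route. They were folded, the controls worked, and the assay tested the activity that the model predicts. No label depends on an empty database field, so an annotation audit is unnecessary.

I'll calculate the rate as usual, dividing flagged negatives by all negatives: 12/240 = 5%. I'll add a 95% Wilson interval, roughly 3% to 9%, and state the threshold and assay conditions. The 12 calls go into my report as model errors.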